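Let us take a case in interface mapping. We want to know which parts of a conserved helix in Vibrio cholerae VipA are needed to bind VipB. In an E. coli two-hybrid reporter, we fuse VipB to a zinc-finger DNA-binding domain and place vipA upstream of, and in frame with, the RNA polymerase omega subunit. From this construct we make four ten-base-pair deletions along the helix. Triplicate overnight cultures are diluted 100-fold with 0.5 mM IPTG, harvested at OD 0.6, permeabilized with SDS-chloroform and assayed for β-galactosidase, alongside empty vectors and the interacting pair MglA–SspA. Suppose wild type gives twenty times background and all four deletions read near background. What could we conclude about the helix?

Your comparison assumes that each mutant is the same fusion protein as wild type, minus a few helix residues, so it is worth following the sequence through. Ten base pairs is three codons plus one base. Each deletion therefore shifts the reading frame, and translation continues through the wrong codons, most likely to a premature stop. Because vipA lies upstream of omega, you lose both the remainder of VipA and the omega subunit.

That alone is enough to abolish the signal. The reporter needs omega to recruit RNA polymerase, so even a VipA fragment that bound VipB perfectly would read near background. A ten-base deletion at an irrelevant position in vipA would do the same. Occasional ribosomal slippage is very unlikely to restore useful amounts of fusion. The empty vectors and MglA–SspA show that the assay works, but neither tests whether your mutants make a fusion.

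You might also wonder whether the mutants simply accumulate less protein, since equal induction and cell density do not guarantee equal abundance. The truncated products may well be unstable, but that cannot decide this result, because no amount of an omega-free fragment would activate the reporter. Abundance becomes an important check once the frame is repaired.

You can conclude that wild-type VipA interacts with VipB in this system, but nothing about whether the helix, or any part of it, is required. Rebuild the deletions in multiples of three, such as nine or twelve base pairs, sequence them, and confirm comparable full-length fusion levels by blotting for omega. Since even in-frame deletions shorten a helix and can rotate its downstream face, follow up with single alanine substitutions to map the binding surface. Loss of signal from a stable, full-length variant would then implicate that position in binding or in the local structure supporting it.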